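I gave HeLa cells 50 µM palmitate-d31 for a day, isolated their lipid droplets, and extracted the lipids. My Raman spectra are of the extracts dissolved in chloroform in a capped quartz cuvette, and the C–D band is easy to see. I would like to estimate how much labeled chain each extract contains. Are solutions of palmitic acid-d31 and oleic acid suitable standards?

Yes, they are. Fatty acid standards fall short when you use band shape to judge order in intact palmitate-loaded droplets, whose tight packing they fail to reproduce. Your lipids are dissolved in chloroform, so that packing is gone.

Prepare known palmitic acid-d31 concentrations in the same solvent, adding oleic acid to roughly match total lipid. Using identical settings, subtract a solvent blank and integrate 2000–2300 cm⁻¹. Fit area against concentration with a straight line, read off your extracts, and multiply by their volumes. Report the amounts as palmitate-d31 equivalents.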